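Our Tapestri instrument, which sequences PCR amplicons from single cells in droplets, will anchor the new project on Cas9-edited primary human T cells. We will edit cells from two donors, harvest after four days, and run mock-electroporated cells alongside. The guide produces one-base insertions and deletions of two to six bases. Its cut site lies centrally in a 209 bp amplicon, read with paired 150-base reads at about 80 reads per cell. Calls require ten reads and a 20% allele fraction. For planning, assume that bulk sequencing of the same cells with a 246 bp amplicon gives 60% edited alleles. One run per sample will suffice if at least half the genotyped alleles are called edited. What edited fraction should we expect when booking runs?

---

Both methods count alleles in the same cell population, so the single-cell figure should match the bulk figure unless something selectively adds or removes edited copies. Timing could do that if editing were still under way or edited cells were being outgrown. By day four, though, most cutting and repair are over, and both measurements describe the same harvest. Any earlier selection is already included in your 60%.

Large deletions and chromosome loss do occur in Cas9-edited T cells, and they hide alleles by removing primer sites. However, your amplicons differ by only 37 bases, so they should miss nearly the same events. A cell with one remaining allele may be called homozygous, which matters for individual genotypes but should move the overall fraction only modestly.

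The small indels themselves should be easy to see. The cut lies about 105 bases from either end, so both reads should reach it, or at least one where barcode sequence uses up read length. Losing six bases changes the product length by under 3%, too little to give it much of an amplification advantage.

That leaves sampling within each droplet. At 80 reads, a heterozygous cell should give about 40 edited reads, and needs only 16. Even at ten reads, balanced sampling gives fewer than two edited reads only about 1% of the time. Outright dropout of one allele is more common, but it should turn heterozygotes into apparent edited and unedited homozygotes about equally, preserving the average. To fall from 60% to 50% through selective loss, you would have to lose a third of the edited alleles while keeping every unedited one, and nothing here suggests such a bias. Your mock samples will reveal any background calls.

You should expect about 60% edited alleles, give or take several percentage points. I am fairly confident that both donors will clear your threshold, so book one run per sample as planned.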